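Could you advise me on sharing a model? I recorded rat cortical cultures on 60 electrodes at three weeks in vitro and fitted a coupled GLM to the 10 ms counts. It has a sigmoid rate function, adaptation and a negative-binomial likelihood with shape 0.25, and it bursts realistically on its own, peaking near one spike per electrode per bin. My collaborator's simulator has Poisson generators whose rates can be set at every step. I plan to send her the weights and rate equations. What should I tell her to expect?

Tell her that, with your weights and plain Poisson draws, bursts will probably remain frequent but last longer.

You might expect less noise to mean fewer ignitions. However, the variance is λ + λ²/r for mean λ and shape r, so the samplers barely differ during quiet periods and differ fivefold at your peak. There, saturation blunts large counts, while strings of zeros can interrupt the recurrent excitation. The extra noise seems mainly to stop bursts.

I would proceed in this order.

1. Have her draw g from a gamma distribution with shape 0.25 and scale 4, afresh for every electrode and bin, and set the generator's mean count to gλ. This recovers your distribution exactly.
2. Do not substitute a Poisson refit. That is the change likely to make bursts very sparse, apparently because the new weights cannot sustain them.
3. Run both samplers freely and compare burst durations, sizes, intervals and electrode order with your recording.

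The evidence for lengthening is narrow and qualitative, so give her only figures that you have measured yourself.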